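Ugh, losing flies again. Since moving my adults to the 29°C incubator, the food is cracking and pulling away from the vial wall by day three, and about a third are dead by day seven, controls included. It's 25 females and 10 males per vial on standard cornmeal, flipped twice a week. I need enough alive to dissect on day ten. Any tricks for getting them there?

Your incubator is almost certainly drying out the food, and the flies with it. Put a wide tray of water in the bottom, aim for 60 to 70% relative humidity on a cheap hygrometer beside the vials, and move them away from the fan. If it won't hold humidity, keep them in a loosely lidded plastic box with wet paper towels.

Flip every two days as well, since twice a week is too slow at 29°C. Use fresh, deeply poured food, about 10 ml per vial, stored bagged in the cold and warmed before use. I'd also drop to about 15 females and 5 males. A dab of wet yeast paste helps if your experiment allows it, but give it to every group because it changes their nutrition. Let flies recover from CO2 for a day before shifting them, with the vials on their sides until they wake.

You can check the fix within three days by putting fly-free vials inside and outside the humid box and comparing weight loss and cracking. Leave a thermometer in a vial of water on the same shelf too. Displays can be off, and a real 31°C is much harder on flies than 29°C. If food also cracks at your usual temperature, the batch is probably old or overcooked.

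If the food stays moist and the temperature is right but they still die, look for a slimy bacterial film, and flip daily if you find one. Run a wild-type vial too, since a driver or background shared with your controls could be sickly at 29°C.

For the next run, shift flies at three to five days old and set up twice as many as you need. Move your current survivors onto fresh food today, but treat them as a pilot, because dehydration may affect the tissue you're dissecting.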